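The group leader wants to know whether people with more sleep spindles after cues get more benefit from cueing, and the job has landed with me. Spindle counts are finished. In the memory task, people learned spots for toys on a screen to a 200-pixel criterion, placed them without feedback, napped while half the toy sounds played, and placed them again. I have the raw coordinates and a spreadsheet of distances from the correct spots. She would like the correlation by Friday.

The correlation depends on the benefit score, so I need to settle that first. With 200 pixels of slack, people will have kept their own approximations, and a sound presumably revives those. The spreadsheet could miss their preservation. A toy placed 120 pixels off that slides 50 sideways finishes 130 off, so subtracting baseline records just 10.

I will return to the coordinates and compute drift, the Euclidean distance between each toy's pre-nap and post-nap placements. I will exclude baseline errors more than two standard deviations above each person's mean and match cued and uncued toys on baseline error.

Before opening the condition labels or spindle file, I will check that mean drift is smaller than mean final error for most people. If it is not, the offsets may be mostly noise and I will use error. Otherwise, benefit is mean uncued drift minus mean cued drift, which I will correlate with spindles.

I will show the accuracy version too. Stable memories can be wrong, and drift's advantage in sensitivity is not established.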